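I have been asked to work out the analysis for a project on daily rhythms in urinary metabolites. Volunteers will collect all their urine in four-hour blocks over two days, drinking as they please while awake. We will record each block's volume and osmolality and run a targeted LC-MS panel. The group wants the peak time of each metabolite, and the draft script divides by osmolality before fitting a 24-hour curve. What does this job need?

My concern is that osmolality has a daily pattern of its own. Any reading that stays constant will follow 1/osmolality after division. If afternoon urine is four times as dilute as night urine, I get a fourfold afternoon peak from nothing. I should expect some of this in a rhythm study and look for it before fitting curves.

First, I will plot measured osmolality by time block. Blocks that match are free of this bias relative to each other, and drinking habits alone won't tell me which those are.

Second, I will dilute pooled urine in steps from the highest sample osmolality to the lowest and run it with water blanks. A well-behaved analyte keeps the same normalized value throughout.

Third, I will inspect the weakest peaks in the most dilute samples, using a signal-to-noise ratio of 10:1 as the quantification limit. Where peaks fail, my bet is that they have sunk toward background, though interference could play a part.

Fourth, I will plot log raw concentration against log osmolality, pooled and within each block. A slope close to one supports dividing. A tight band with almost no slope needs attention.

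Fifth, my opening move will be to try dropping analytes that fail across many dilute samples, or that barely vary and show no relation to osmolality. A true daytime rise could cancel the dilution, however. For anything flat in the volunteers but proportional in the dilution series, I will look at raw concentration and at excretion per block, concentration times volume, before discarding it.

Sixth, where just a handful of values fall below the limit, I could keep them as measured. I won't substitute a constant and divide it, since that would build the same false rhythm.

Only the analytes that get through these steps will be divided and given a peak time.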